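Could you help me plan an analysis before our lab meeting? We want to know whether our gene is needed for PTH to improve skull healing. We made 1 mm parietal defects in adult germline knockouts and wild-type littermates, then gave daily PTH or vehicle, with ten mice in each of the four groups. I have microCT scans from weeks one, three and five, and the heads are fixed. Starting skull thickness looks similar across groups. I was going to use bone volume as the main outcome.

A rushed analysis might declare the gene necessary because PTH has a significant effect in wild types and a nonsignificant one in knockouts. That does not show that the responses differ, so you need to compare them directly.

Your choice of outcome is sound. I would ask for separate histological measurements of outer, edge and dural bone if the deletion reached only some of those tissues, since bone from a spared surface can swamp a local deficit. Your germline knockouts lack the gene in all of them. Ordinary microCT suits this experiment, and I would proceed as follows.

1. Name week-five bone volume as the primary outcome, and code the files so that the analyst cannot identify the groups.
2. Align each animal's later scans to its first. Place a region of fixed size over the defect, with enough margin and depth to include growth on the surrounding surfaces.
3. Apply one calibration and threshold throughout. Record bone volume and remaining defect area for each mouse at each visit.
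4. Fit week-five volume against genotype, treatment and their interaction. The contrast you want is (PTH minus vehicle in knockouts) minus (PTH minus vehicle in wild types).
5. Plot the individual animals, inspect the residuals, and give that contrast with its 95% confidence interval. Interactions are estimated less precisely than simple differences, so a wide interval leaves the question open.
6. Analyze closure and the time course as supporting outcomes, using a mixed model that accounts for repeated scans of each mouse.

A clearly smaller PTH benefit in knockouts would show that the full response depends on the gene, although a whole-body deletion cannot identify the responsible cells. You can prepare this from the scans you already have and keep the heads for illustrative sections.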